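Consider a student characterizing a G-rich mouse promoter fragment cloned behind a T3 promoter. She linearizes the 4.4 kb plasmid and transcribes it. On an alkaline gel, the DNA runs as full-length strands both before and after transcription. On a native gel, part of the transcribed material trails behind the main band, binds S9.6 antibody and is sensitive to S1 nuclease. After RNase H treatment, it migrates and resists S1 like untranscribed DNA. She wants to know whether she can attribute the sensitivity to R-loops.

Interpreting an RNase H control begins with asking whether the displaced strand can return to its partner. It may fail to do so when an R-loop starts at a nick in the nontemplate strand. The loose end can then fold on itself, so that removing the RNA uncovers a template gap and increases S1 cleavage.

Here the alkaline gel shows continuous strands. The displaced DNA is anchored in duplex on both sides of the hybrid and should reanneal as the RNA is degraded. The conventional reading therefore applies: S1 sensitivity that appears with transcription and disappears with RNase H supports R-loops.

To complete the analysis, the student should divide transcribed and untranscribed DNA into RNase H and buffer-only incubations, then challenge half of each with the same S1 dose. That dose should leave untranscribed DNA essentially untouched. The buffer-only sample shows that incubation alone does not dissolve the structure, and loss of the S9.6 supershift confirms hybrid removal. With those controls in place, she can report transcription-dependent R-loops that resolve when their RNA is removed.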